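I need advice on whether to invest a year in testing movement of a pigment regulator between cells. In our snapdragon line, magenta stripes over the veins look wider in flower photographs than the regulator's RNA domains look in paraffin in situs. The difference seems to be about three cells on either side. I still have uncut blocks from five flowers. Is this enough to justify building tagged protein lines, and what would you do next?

Most people would begin by rescaling the flower photographs to correct for shrinkage. However, curvature and cutting angle could also produce your three cells, so first measure both widths in a single slice.

Your remaining blocks may allow that. Magenta can stay visible in embedded snapdragon petals and only wash away with dewaxing and the later in situ steps. Cut across the stripes, dry the slides, and photograph each section before it touches the dewaxing solvent. Hold camera settings constant and make sure the stripes are legible. Then hybridize, with sense controls, and return to the same fields.

Match the pictures on distinctive cell outlines, keeping some aside to measure matching error. Score colour and RNA edges independently, then count the cells separating them in all five flowers.

Nobody should assume that retained pigment is accurate to three cells, since the support is only qualitative. Compare stripe widths in cell numbers with fresh hand sections, and rely on fresh material if colour has spread. If an excess survives these checks, examine younger buds before building lines, because an earlier, broader RNA domain could also explain it.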